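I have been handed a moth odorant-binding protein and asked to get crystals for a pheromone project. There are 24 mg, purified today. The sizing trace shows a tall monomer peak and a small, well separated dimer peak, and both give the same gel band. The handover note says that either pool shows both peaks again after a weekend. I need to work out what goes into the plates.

If the peaks resolve yet regenerate each other, exchange is slow, and today's trace may understate my dimer supply. It could dominate within days. I'll fractionate half now and screen straight away, holding the rest at several mg/mL and 4 °C. I'll measure its dimer share daily for at least three days, then fractionate at the plateau, or sooner if it aggregates. Both pools get identical screens immediately and separately, since perhaps only one crystallizes, and only while fresh. The evidence for that is thin, so I won't bet on either.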